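Would you trust a phage to survive a pump because it survives warming? Losing the shell protein Hoc hardly changes the heat tolerance of T4, a virus of bacteria. With another shell protein also missing, though, pumped filtration can inactivate it, possibly for want of bracing.

Nor does stability in dilute buffer clear a mutant protein. It may match the normal protein there and fall short when heated among concentrated polymers, probably because crowding promotes aggregation. Each verdict holds only for the circumstances tested, which brings me to your plan.

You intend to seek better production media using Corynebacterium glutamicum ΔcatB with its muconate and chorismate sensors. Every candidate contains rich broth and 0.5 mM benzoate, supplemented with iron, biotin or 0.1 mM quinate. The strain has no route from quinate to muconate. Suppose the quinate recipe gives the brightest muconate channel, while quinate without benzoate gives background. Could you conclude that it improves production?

Your control tests the additive with the responding system at rest, where an influence on its operation cannot appear. Benzoate is your pump or crowded solution. A dark control cannot exclude quinate changing how brightly induced cells report, so you might claim a yield gain that isn't there.

In this strain, that little quinate does amplify the benzoate signal, but whether muconate rises is unestablished. Please run neither, each and both in replicate, and repeat in a qsuB deletion, which cuts quinate's route to protocatechuate and eliminates the enhancement. Then measure muconate by HPLC before calling that recipe better.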